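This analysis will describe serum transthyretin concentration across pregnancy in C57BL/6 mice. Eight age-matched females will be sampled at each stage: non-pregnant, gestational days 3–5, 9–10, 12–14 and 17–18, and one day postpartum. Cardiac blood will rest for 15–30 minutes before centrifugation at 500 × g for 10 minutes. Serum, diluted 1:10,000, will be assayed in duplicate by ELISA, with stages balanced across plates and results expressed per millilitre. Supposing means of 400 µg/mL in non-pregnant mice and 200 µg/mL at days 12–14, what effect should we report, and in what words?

We will report that mean serum transthyretin concentration was 50% lower at gestational days 12–14 than in non-pregnant females (200 versus 400 µg/mL, a difference of 200 µg/mL, with eight mice per group). The estimate will carry a 95% confidence interval and an adjusted P value from a one-way analysis of variance across the six stages, comparing each with the non-pregnant group. Each mouse contributes one value, the mean of its duplicate wells. Since different animals are sampled at each stage, the wording will describe a difference between groups.

Plasma volume expands during pregnancy, and this could contribute to a lower value per millilitre. That would matter if we were claiming that the liver makes half as much transthyretin or that the total circulating amount has halved. Our stated quantity is concentration, however, and a concentration lowered partly by dilution is still truly lower. No volume correction is needed.

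The comparison itself is sound. The mice are age-matched, all samples receive the same clotting, centrifugation and dilution, and balancing stages across plates keeps plate variation from masquerading as a stage effect. A twofold difference is also well beyond ordinary ELISA imprecision.

We will plot individual values for all six stages to show the time course, with the summary: "Serum transthyretin concentration at days 12–14 of pregnancy was half that of non-pregnant controls."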